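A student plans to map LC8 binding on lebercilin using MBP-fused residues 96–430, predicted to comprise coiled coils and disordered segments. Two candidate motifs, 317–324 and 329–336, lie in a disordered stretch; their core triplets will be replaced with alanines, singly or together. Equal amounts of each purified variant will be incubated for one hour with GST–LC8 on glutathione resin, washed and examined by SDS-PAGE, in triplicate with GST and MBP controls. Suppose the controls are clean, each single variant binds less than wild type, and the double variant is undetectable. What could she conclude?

She could conclude that both motifs contribute to LC8 binding, and that together they account for the binding detectable in residues 96–430 under these conditions.

Each single variant binds less than wild type, so each motif matters, and each retains some binding, so either motif can work without the other. The loss of signal in the double variant shows that nothing else in the fragment is sufficient to hold it on the resin through washing. Clean controls exclude binding through the tags or resin, and the use of purified proteins indicates a direct interaction.

Could the alanines simply have misfolded the fragment? That is unlikely, because the motifs lie in a predicted disordered stretch with little structure to disrupt. LC8 normally binds such short linear sequences, with the core triplet making key contacts in its groove, so loss of those contacts readily explains the pattern.

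The pull-down does not measure affinity, stoichiometry or cooperativity, but it does map two functional LC8 sites, at 317–324 and 329–336.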